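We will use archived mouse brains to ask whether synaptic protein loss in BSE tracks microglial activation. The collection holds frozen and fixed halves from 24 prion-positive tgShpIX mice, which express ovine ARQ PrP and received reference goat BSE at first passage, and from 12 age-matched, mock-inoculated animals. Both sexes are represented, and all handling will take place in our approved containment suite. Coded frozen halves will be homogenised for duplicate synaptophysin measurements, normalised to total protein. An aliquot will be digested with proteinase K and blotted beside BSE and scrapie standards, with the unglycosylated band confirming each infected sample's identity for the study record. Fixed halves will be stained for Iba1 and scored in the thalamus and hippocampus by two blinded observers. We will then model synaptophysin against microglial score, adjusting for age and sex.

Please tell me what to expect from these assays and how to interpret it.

Infected brains will probably show stronger Iba1 staining, especially in the thalamus, and lower synaptophysin. The synaptic change may be modest, because homogenising a whole half dilutes local loss with spared tissue. A flat relationship would therefore be weak evidence against regional coupling. Iba1 also reflects microglial number and shape more directly than function.

A strong negative slope has its own ambiguity. If infection independently raises microglial scores and lowers synaptophysin, pooling all 36 animals will join two clusters with a convincing line, even if the measures are unrelated among infected mice. Adjusting for age and sex would not separate those readings. Observer bias and assay noise are lesser concerns, given the coding, blinding and duplicates.

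On the blot, I would expect an unglycosylated band near 19 kDa, below the roughly 21 kDa band of classical scrapie, with a dominant diglycosylated form. That pattern is not exclusive to BSE, since CH1641-like scrapie also runs low in ovine PrP hosts. Conversely, fragment size can shift with digestion conditions or on passage into a new host, so a higher band would not by itself prove a mix-up. With a reference inoculum and only one passage, an unrelated strain seems unlikely, and further strain typing would add little to your question. The identity rests mainly on that provenance, however, and the record should describe the band as consistent with BSE rather than as confirmation.

I would proceed with the assays and add infection status to the model, taking the slope within the 24 infected mice as the main result and using the controls to establish the size of the overall changes. A negative slope there would support the claim that synaptic loss tracks microglial response, though both could still be following disease severity. A slope that appears only on pooling would show just that both accompany infection.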